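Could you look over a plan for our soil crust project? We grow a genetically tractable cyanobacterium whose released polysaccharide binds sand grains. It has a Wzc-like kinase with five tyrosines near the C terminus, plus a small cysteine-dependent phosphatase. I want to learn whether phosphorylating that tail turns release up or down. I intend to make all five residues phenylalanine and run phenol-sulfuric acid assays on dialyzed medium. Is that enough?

You could come away with the direction backward. Tail hydroxyls can help link Wzc-like subunits, and phenylalanine can break that link just as phosphorylation does. Your supposedly unphosphorylated mutant might act phosphorylated. That explanation rests on limited evidence, but you can settle the direction without assuming it.

Leave all five tyrosines alone for now. Find the catalytic Walker A lysine by alignment and change it to alanine, preserving the protein for its export role. Separately, delete the phosphatase, and then combine the changes. Confirm full segregation, since cyanobacteria often carry several chromosome copies.

Run your sugar assay on these and the parent, normalizing to biomass. Extra release from the inactive kinase with reduced release from the deletion means phosphorylation inhibits. The converse means it stimulates. The double mutant should resemble the inactive kinase if the enzymes oppose each other.

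Blot for kinase and phosphotyrosine, judging inactivation in the strains lacking phosphatase, where the signal is not being erased. Other kinase targets could contribute, so map the tail afterward, trusting your five-site mimic only if it matches the inactive kinase.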